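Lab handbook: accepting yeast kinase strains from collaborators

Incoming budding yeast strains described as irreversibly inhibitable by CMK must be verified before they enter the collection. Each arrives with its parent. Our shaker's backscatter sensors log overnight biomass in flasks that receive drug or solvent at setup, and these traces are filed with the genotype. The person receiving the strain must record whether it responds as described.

1. Spot serial dilutions of both strains on 10 µM CMK and 0.1% DMSO plates. Agar can preserve inhibition for days, whereas flask cultures may begin recovering within one cell cycle and give normal traces.
2. Read after two to three days at 30°C. Accept if CMK impairs only the mutant, which shows specificity.
3. In flasks, assay substrate phosphorylation at 15 minutes to precede recovery, or try redosing every 20–30 minutes.
4. Check each strain's window by blotting through 90 minutes, because laboratories' findings disagree.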